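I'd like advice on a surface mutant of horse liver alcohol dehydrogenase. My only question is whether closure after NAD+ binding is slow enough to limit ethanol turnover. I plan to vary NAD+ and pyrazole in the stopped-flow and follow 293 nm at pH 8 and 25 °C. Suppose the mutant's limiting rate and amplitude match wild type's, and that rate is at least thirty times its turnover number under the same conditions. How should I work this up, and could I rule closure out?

Go ahead with the pyrazole series, and on that result rule out closure as the limit on turnover.

Trapping misleads when a slow rate is blamed on closure although the delay belongs to the trap. That happens in the horse liver relay mutant H51Q, where a slow pyrazole-specific step looks like a large closure defect. Your mutant would reach the trapped complex as fast as wild type, so there is no slowdown to assign. Whichever step sets that rate, closure has to be at least fast enough to keep up.

1. Prepare mutant and wild type at about 11 µM sites in 33 mM sodium sulfate and 0.25 mM EDTA, matched at pH 8. Work at 25 °C under nitrogen.
2. Collect traces at 293 nm across 2–20 mM pyrazole and 0.047–1.8 mM NAD+.
3. Fit each trace to an exponential plus a linear term to obtain the observed rate constant, k.
4. Fit those constants to the sequential equation, k = klim·A·B/(Kia·Kb + Kb·A + Ka·B + A·B). Here A and B are the NAD+ and pyrazole concentrations, the K terms are fitted concentration constants, and klim is the rate with both saturating.
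5. Express ethanol turnover per active site, so that it and klim are both in reciprocal seconds.
6. Divide the turnover number by klim. This compares the time needed to reach the closed, trapped complex with the time needed for a whole catalytic cycle.

With a thirtyfold margin, closure and capture together take only about 3% of the time of one turnover, and closure alone cannot take longer than that. Report klim as a lower bound on the closure rate, and state that closure after NAD+ binding does not limit this mutant's ethanol turnover.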